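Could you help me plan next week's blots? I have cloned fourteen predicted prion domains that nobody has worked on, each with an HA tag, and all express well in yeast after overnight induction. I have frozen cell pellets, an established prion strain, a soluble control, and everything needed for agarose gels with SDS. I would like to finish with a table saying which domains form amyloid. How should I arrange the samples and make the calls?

Run every lysate both unheated and boiled, and accept a high-molecular-weight smear in either lane as evidence of amyloid. Give the paired aliquots about 7 minutes in 1% SDS, one on the bench and one in boiling water.

Do not make melting to monomer a condition. Unfamiliar amyloids may dissolve incompletely or start migrating only once boiled, so that condition could discard your toughest candidates. Boiling everything would erase the heat-sensitive ones. Verify that your established prion melts, and check hits by thioflavin T staining, since these unusual patterns are thinly documented.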